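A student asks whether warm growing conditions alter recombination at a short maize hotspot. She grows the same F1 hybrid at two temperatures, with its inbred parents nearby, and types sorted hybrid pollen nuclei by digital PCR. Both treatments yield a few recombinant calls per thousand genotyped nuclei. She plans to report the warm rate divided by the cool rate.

**Why might that ratio mislead?** False recombinants can be as numerous as genuine ones. They add to both rates, shrinking the apparent fold change.

**What should she do instead?** She should run pooled pollen from both inbreds beside the treatments. All its recombinants are artefacts, so she calculates (warm − pool)/(cool − pool), reporting both ratios with uncertainty from every count.

**Can she borrow a background rate from rice?** No. Experience differs among labs and may not transfer to maize, so she must measure it with her own probes.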